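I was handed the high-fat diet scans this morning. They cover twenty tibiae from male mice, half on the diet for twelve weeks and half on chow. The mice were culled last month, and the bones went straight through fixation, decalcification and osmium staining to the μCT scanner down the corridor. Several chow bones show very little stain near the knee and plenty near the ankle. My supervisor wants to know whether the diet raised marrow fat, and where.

A hasty result would call a bone lean when its marrow had actually leaked out, if this were a batch prone to that. Tibiae kept for years and then flown can tear through the proximal cortex, lowering proximal and total fat while distal fat looks fine. The evidence is thin, and it does not say whether the wait or the journey is responsible.

These bones had neither. They were collected last month, processed straight away and scanned in our building, so I have no reason to expect that damage. The pale upper ends in the chow group do not change my mind. Proximal fat is often naturally scarce in mice, and distal marrow is normally fatty. I will run the standard analysis.

1. I will code the files so that I cannot tell the diets apart, and note the staining batch for each bone.
2. I will find the growth plate and the tibia-fibula junction. The stretch between them is proximal, and the cavity below the junction is distal.
3. I will outline the marrow cavity and interpolate the contours. Drawing them takes me past the cortex anyway, so I would notice any ordinary dissection damage.
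4. I will choose one osmium threshold and apply it inside every cavity.
5. I will multiply the number of voxels above threshold by the voxel volume to get fat volume, then add the two regions for the total. Each percentage will be 100 times the fat volume divided by the matching marrow volume.
6. I will decode the files and compare diet with chow for each region and for the total, reporting differences with confidence intervals and plotting every mouse.

All twenty bones go in, including those with little proximal stain. Their low values are real measurements, and dropping them would raise the chow mean and understate any gain from the diet.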